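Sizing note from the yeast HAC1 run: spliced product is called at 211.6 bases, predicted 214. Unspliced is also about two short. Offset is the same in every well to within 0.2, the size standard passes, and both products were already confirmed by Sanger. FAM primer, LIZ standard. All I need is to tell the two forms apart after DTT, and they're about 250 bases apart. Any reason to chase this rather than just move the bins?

No, just move the bins. Capillary sizes are estimates based on mobility, and a FAM-labelled product runs slightly differently from the LIZ standard because the dyes and sequences differ. A steady offset of two or three bases is normal. Sanger has established what the products are, and the 250-base gap matches the HAC1 intron.

Centre the spliced bin on 211.6 and the unspliced bin on its observed mean. About 1.5 bases either side will cover normal drift and any one-base shoulder from the A that Taq adds. If you get that shoulder, include it in the peak area consistently.

Record the observed and predicted sizes in the method, and keep a DTT-treated sample showing both peaks as a positive control. That will let you recentre the bins quickly if you change polymer, array, instrument or size standard.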